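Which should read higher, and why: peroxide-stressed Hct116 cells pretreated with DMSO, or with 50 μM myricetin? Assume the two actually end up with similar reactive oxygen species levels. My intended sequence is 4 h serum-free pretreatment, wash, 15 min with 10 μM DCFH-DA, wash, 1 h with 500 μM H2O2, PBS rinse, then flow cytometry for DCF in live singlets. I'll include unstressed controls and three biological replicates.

Myricetin is a flavonol, and flavonols can fluoresce weakly in the green channel used for DCF. To bias your comparison, though, the compound left in the cells would have to rival a very bright fluorescein dye. Here it is washed off, and the cells then go through about 75 minutes of incubation and two more rinses. Any remaining glow should be small beside the DCF produced by 500 μM peroxide, and it would also appear in your unstressed myricetin controls. Washing before the challenge also leaves little myricetin to react with peroxide in the medium.

So, with similar reactive oxygen species levels, neither group should read meaningfully higher. Both take up the probe, cleave it to DCFH and oxidize it to DCF to about the same extent. Expect largely overlapping histograms, both shifted well to the right of their unstressed controls. Compare the median fluorescence of live singlets within each biological replicate, and the myricetin-to-DMSO ratio should scatter around one, meaning that this pretreatment gave no detectable antioxidant protection.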